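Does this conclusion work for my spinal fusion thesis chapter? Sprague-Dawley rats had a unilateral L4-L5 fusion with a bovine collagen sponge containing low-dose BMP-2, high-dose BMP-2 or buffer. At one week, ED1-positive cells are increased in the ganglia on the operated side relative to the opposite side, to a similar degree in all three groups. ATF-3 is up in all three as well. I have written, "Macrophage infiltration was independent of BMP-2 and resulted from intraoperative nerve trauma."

Your design cannot support the claim about trauma, because every rat also received a sponge. Macrophages clear absorbable collagen, and a sponge holding only buffer can increase their numbers in ganglia and nerves that it probably does not touch. ATF-3 does not resolve this. An operation with no implant can induce it just as strongly and still leave fewer macrophages.

Here is how to find out what caused your increase.

1. Add a surgery-only group, run alongside buffer-sponge and BMP-2-sponge animals with exactly the same exposure. This matters most. The opposite side supplies a baseline, but it had neither surgery nor sponge and cannot distinguish them.

2. Work out three differences for every outcome. The surgical effect is surgery only minus baseline. The implant effect is buffer sponge minus surgery only. The added drug effect is BMP-2 sponge minus buffer sponge, at each dose.

3. Interpret the two markers separately. If adding the sponge leaves ATF-3 similar but raises ED1 counts, trauma alone is an inadequate explanation.

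4. Collect tissue near days 1, 3 and 7 to catch injury markers, drug-related inflammatory transcripts and macrophages, respectively.

5. Measure ED1-positive cells per unit area in the spinal nerve as well as the ganglion. CD68 mRNA from whole tissue may show only a trend where counts clearly differ.

6. Look at pain behaviour and inflammatory genes before describing damage. Cells that arrive as pain fades, without an inflammatory expression pattern, may be involved in resorption or repair.

The evidence here is thin and specific to one product, so use step 2 to measure the effect of yours. Separating collagen from its acidic buffer would take a saline-soaked sponge group, and testing a drug-carrier interaction would take BMP-2 without a sponge.

If more animals are out of reach, write: "Macrophages increased in all implanted groups, with no detectable added effect of BMP-2. The buffer-soaked sponge is a likely contributor, although this design cannot separate its effect from that of surgery."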